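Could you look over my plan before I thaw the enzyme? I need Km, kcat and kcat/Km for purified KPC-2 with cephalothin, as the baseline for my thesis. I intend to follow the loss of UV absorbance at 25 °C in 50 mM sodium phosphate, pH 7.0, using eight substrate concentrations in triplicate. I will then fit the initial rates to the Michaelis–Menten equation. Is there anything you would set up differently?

Change the buffer to 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. Phosphate is a competitive inhibitor of KPC-2 at this pH, with an apparent Ki near 7 mM. Your recipe would give a cephalothin Km at least three times higher and a kcat/Km about five times lower, however good the fit looked. Dropping to 10 mM phosphate recovers only part of the loss, and the Ki is too rough to correct the numbers afterwards.

1. Choose substrate concentrations that bracket the lower Km you should now expect.
2. Keep HEPES at 10 mM for the baseline, since going to 100 mM roughly triples Km.
3. Collect replicate saturation curves from 10 to 100 mM buffer, holding pH fixed and equalizing ionic strength with NaCl. Any trend in Km or kcat means that the constants depend on the mixture.

Put the dilute HEPES values in your thesis with the full recipe, and compare them only with values from the same buffer, concentration and salt.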